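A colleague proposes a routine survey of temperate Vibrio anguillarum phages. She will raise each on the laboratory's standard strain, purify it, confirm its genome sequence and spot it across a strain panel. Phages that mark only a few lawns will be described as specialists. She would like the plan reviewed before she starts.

I wouldn't call anything a specialist from one stock. Raise these phages on another strain and the spot range can grow severalfold. Stocks can differ despite identical genomes, CsCl purification and matching annotated restriction-modification systems in their hosts. My bet is that the host hands the particles something non-genetic. Grow each phage on two strains, spot both stocks at equal titre, and check dilutions for plaques before calling any zone infection. Go ahead once the second host is in the plan, and report each stock's range separately.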